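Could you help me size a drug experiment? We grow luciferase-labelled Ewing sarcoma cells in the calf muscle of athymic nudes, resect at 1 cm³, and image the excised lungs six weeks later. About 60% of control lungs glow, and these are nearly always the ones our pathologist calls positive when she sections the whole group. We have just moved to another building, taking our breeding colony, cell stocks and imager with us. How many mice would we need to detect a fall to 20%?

Keep your imaging endpoint and plan on 23 evaluable mice per arm.

A historical luminescent fraction becomes unreliable when the host strain changes. The new host may carry metastases just as often, but as deposits too small to see, and the experiment must then be scored and powered on histology. You brought the same colony, cells and instrument, and your imaging already agrees with sections in that host. Your 60% is therefore a reasonable baseline.

For 80% power at two-sided 5% significance, use

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Here the control incidence a is 0.6, the treated incidence b is 0.2, and their mean m is 0.4. The answer rounds up to 23, so enrol 26 per arm if you usually lose about a tenth. Randomize the animals, retain your resection volume and six-week interval, and read the images blind.

Experience with lung imaging differs between laboratories, so check the new controls against your own records as usual. You can go ahead without a separate pilot.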